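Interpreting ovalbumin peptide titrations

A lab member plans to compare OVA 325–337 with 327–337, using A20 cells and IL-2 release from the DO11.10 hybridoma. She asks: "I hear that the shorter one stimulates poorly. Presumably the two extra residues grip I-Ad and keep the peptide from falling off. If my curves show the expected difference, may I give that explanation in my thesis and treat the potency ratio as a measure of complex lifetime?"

You may propose tighter binding, but you cannot state it as fact or derive lifetimes from these curves.

1. Describe the effect firmly. Starting at 327 (P-2) makes the peptide about sevenfold weaker and lowers peak IL-2 by a third, whereas starting at 325 (P-4) retains full activity. Glycines in the two outer positions rescue the peak but only part of the potency, so residue identity counts too.

2. Word the cause as a possibility. Write that the flank "may stabilize binding to I-Ad", and mention protection from proteases, because either could shift an IL-2 curve.

3. Measure dissociation directly if you need lifetimes. Include both lengths, since the trimmed peptide would understate the active register's stability if your idea is right. Bear in mind that both can also bind in the 327–335 register.

4. Choose the reagent by its activity, which holds whatever the mechanism. Use native 325–337 with an amidated C-terminus for stimulation, and report the ratio as a difference in potency.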